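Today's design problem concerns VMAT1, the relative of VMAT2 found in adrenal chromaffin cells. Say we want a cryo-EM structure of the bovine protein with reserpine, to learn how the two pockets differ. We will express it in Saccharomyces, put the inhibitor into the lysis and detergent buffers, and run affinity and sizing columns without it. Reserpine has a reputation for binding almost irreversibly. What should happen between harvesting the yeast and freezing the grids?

Above all, plan to add the drug again at the end. Our reason comes from truncated human VMAT2 made in Pichia. Give that protein reserpine only during extraction, and a portion joins the host's cytochrome c oxidase and comes through purification with nothing in its site. Give the purified complex reserpine, and it binds, proton gradient or no. Why the first dose leaves it empty is still open. Different labs get different results, and carryover to bovine VMAT1 is unproven, so we take this as our starting recipe and check it.

First, incubate the purified transporter with 100 micromolar reserpine for two hours on ice, saving an aliquot beforehand. If you need a cleanup column, VMAT2 retains enough drug through one drug-free sizing run to give a bound map.

Second, find out what each peak contains. A peak that moves forward tempts you to say "bound" or "dimer," and it establishes neither. Run a gel, and search your mass spectra against the whole Saccharomyces proteome. In the Pichia case, the giveaways are yellow fractions and a lane with many bands.

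Third, if you do find a host partner, hold on to it. VMAT2 with the oxidase reaches roughly three angstroms, while VMAT2 alone stays blurry. The pairing is probably nonphysiological, but the drug-bound structure agrees with independent ones. So if early drug gives you a useful particle, dose at both stages.

Fourth, measure occupancy in every peak, shifted or not, before and after the final incubation. Remove free reserpine and quantify the remainder by radiolabel or LC-MS. Micelles carry this greasy molecule too, so subtract what you find with a matched nonbinding mutant. Divide the corrected moles of drug by moles of transporter.

Unless that ratio shows that extraction alone filled the site, the sample you freeze is the one you dosed after purification.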